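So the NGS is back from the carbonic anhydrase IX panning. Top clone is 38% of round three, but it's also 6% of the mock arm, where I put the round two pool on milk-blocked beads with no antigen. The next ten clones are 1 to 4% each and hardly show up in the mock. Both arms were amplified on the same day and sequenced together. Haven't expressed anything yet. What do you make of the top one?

My bet is a real CA IX binder with a growth advantage or some bead or milk binding. Sixfold over mock is encouraging, though the next ten look cleaner.

Check its frequency in round two, sequencing that pool if necessary. If it was already around 6% or higher, the mock could simply be carryover. If it was much lower, it's gaining without antigen.

Before expressing it, run a phage ELISA at matched titres on CA IX, milk, an unrelated protein with the same tag, and empty beads, using BSA as the blocker. Keep it if only CA IX lights up, and drop it if the controls come close or nothing binds. If milk is the only positive control, it might be recognising CA VI, a homologue in milk, even if you precleared. Check against purified bovine CA VI.

I'd take the next ten forward regardless, then counterscreen the winners against CA II, VI and XII for isoform selectivity.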